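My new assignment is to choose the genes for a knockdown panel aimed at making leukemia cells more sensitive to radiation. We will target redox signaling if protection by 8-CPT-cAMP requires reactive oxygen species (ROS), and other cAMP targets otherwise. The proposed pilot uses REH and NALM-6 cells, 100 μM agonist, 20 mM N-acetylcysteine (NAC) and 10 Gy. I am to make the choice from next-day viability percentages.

The NAC has to go. Together with 8-CPT-cAMP it drives both lines into apoptosis without any DNA damage, and in REH I should expect to lose a third or more of the cells within a day. The pilot would seem to show an antioxidant abolishing protection, and I would order redox genes whatever the truth was. A healthy NAC-only well wouldn't alert me.

For REH, I'll substitute 100 μM ascorbate, which gets rid of that killing. For NALM-6, ascorbate is my first candidate, but it needs a compatibility run. I'll give unirradiated cells vehicle, agonist, ascorbate or both, at working doses and matched pH, and read propidium iodide at 24 hours. Extra death in the combination means picking another scavenger for that line.

Next comes the pilot itself, starting with REH. I'll seed at 4 × 10⁵ cells/mL, allow an hour with ascorbate, add agonist, and irradiate after another 45 minutes. A duplicate plate with all four treatments will stay unirradiated.

I also need evidence that ascorbate is doing its job. It works against peroxide-induced ROS, but that doesn't establish an effect on ours. Two hours after irradiation I'll measure CellROX Green, including cells given 50 μM hydrogen peroxide for 30 minutes to show that the probe responds.

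From the 24-hour viabilities, I'll calculate K = 1 − (irradiated / matched unirradiated). Protection is (K without agonist − K with agonist) / K without agonist. Each line gets one value with scavenger and one without.

If ROS don't drop, the order waits while I try another compatible scavenger. If they drop and protection survives, I'll build the panel around other cAMP targets. If protection drops with them, I'll confirm with a second scavenger and then order the redox set.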